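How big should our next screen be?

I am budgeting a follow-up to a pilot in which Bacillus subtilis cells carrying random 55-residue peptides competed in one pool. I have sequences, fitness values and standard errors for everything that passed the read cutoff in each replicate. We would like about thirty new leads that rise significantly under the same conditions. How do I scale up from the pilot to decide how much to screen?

Different sequences in a random library can descend from the same original insert. Such relatives differ by a residue or two, survive read cutoffs and turn up in every replicate, yet together they amount to one lead. If a big family won in your pilot, the per-sequence hit rate will make you plan too small a screen. If it lost, you will overspend.

Recalculate that rate before budgeting. Get all pairwise edit distances, flanks included, and form single-linkage clusters using a threshold from the range where assignments stay constant. Judge each cluster by the member with the lowest standard error. If k of these F representatives rise significantly, your rate is k/F, and you need about 30F/k detectable families to expect thirty leads.

For a cautious budget, divide thirty by the lower limit of a binomial interval on k out of F. An interval based on sequences would promise too much precision.

Remember that detectable families may be a tiny share of the clones you make. With comparable library construction and sequencing depth per clone, plan on about 30/k times the pilot's effort, using newly made inserts.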